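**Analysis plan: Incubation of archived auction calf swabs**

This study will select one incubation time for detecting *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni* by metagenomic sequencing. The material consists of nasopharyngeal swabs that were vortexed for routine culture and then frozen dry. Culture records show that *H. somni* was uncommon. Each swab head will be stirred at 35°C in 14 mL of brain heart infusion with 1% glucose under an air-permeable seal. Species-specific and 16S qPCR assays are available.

**Primary analysis.** We will plot each species' median qPCR signal over time among swabs originally culture-positive for that species. Negatives will be plotted separately, since an overall median could fall while *H. somni* rises in its few carriers. Measurements will come from 1 mL pellets taken at 0, 8, 10, 12, 14, 16 and 18 hours. DNA input will be equal, so copies will represent each target's share of total DNA.

**Targets.** *H. somni* will be retained because it can increase in aerated swab broth, although pure cultures are considered dependent on CO₂ and supplements.

**Decision rule.** We will select the time when all three targets are jointly highest, provided positives separate from negatives. Total 16S will be descriptive only, because it can flatten while minority species are still multiplying.

**Expectations and limits.** We anticipate plateaus near 8 hours for *M. haemolytica* and 10 for 16S, with the remaining targets peaking near 14. Support for these times is sparse, so we will also inspect individual swab curves. Enriched signals will not be interpreted as original abundance.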